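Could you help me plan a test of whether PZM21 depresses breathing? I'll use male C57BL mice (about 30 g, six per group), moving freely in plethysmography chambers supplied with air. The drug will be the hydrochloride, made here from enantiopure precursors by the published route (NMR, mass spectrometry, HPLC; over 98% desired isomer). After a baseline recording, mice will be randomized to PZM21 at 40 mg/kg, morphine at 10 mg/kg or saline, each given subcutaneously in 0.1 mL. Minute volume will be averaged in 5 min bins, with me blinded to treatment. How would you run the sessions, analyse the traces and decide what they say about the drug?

In air, minute volume follows activity, so even saline mice will breathe less as they settle. Habituation and your concurrent saline group handle that drift.

Habituate mice the day before, and balance treatments across chambers and sessions. Record a settled 20-minute baseline, inject, and record for 90 minutes. Exclude movement artefacts by preset rules while blinded. Express each mouse's bins as percentages of its baseline, then compare per-mouse averages with saline using Dunnett's test. Inspect frequency and tidal volume too.

A fall relative to saline means PZM21 depresses breathing at this dose. A negative result is convincing only if morphine depresses breathing and PZM21's confidence interval excludes a meaningful fall.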